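Live counts can still be at their peak when the RNA of heme-starved *Haemophilus influenzae* becomes too erratic to measure. In sensitive strains of this bacterium, the trouble traces to a low-heme starter culture, which probably leaves reserves short. What an organism was fed earlier can thus limit it after transfer. Consider a case from algal genetics.

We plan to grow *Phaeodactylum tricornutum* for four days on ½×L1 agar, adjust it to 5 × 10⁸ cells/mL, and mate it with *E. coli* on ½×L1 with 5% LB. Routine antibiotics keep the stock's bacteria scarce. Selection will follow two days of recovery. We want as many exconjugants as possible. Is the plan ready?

The recipients are raised on one medium and tested on another, and adjusting their density cannot reset their condition. The growth plate is their starter culture. Left plain, it costs about half the colonies, a figure particular to this diatom and resting on limited evidence. Altered physiology is a plausible but unproven reason.

Make one change. Grow the diatoms with 5% LB too, which roughly doubles both the harvest and the exconjugants per cell. Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Scarce bacteria are no reason to omit it, but check microscopically for overgrowth before harvesting.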